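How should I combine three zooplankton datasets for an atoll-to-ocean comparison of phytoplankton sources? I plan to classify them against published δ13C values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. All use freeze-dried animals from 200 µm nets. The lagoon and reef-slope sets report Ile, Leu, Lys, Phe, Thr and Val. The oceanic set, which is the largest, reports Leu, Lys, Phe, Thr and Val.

Best answer: Look at what merging would discard. Trimming tables to their common variables lets the least complete one set the resolution for all of them, and if a distinction depends on a trimmed variable, it vanishes everywhere.

Your oceanic set would strip isoleucine from the other two and from the cultures. Any contrast between diatom-like reef animals and prasinophyte-like oceanic ones could then fade, making the transect look more uniform than it is.

Ile happens to be essential for that pair. In the one library where this is documented, the two overlap without it, although dropping Lys leaves all four groups separate. So first ask the oceanic authors for Ile values or spare material. Meanwhile, fit the cultures twice, with and without Ile, centring each sample on the mean of whichever panel is in use. Inspect the cross-validated errors pair by pair, because respectable overall accuracy can conceal one collapsed pair. If they merge and Ile is unobtainable, report a combined source throughout, and examine the habitat contrast through individual centred amino acids.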